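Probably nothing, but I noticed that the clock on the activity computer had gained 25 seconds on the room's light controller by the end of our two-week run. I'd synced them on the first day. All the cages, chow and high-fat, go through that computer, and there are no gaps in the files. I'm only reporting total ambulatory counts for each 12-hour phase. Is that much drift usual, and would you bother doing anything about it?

That's normal, and I wouldn't correct for it. Gaining 25 seconds in two weeks is just under two seconds a day, or about 20 parts per million, which is typical of ordinary quartz clocks.

At its worst, the offset is 0.06% of a 12-hour phase. Even with a burst of activity when the lights change, very few counts will land on the wrong side of the boundary, and both diet groups share the same offset. Go ahead and analyze the totals as they are.

Note the drift in your lab book and sync the clocks again before the next run, just as you did for this one.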